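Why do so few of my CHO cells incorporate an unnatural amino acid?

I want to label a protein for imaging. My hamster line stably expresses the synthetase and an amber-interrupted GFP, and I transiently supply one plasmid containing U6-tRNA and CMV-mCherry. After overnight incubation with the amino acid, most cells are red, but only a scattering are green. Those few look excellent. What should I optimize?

Most people would add more DNA or turn the mCherry cassette around. Both leave a strong Pol II unit on the tRNA plasmid, which can make cells with Pol III activity several times rarer while sparing the marker and the brightness of those that respond. Instead, remove mCherry and any other Pol II cassette, and deliver the marker on a second plasmid. Compare old and new designs at equal tRNA gene copies and total DNA, counting green cells among all live cells. The evidence comes from human cells, so this comparison tells you whether it holds in CHO.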